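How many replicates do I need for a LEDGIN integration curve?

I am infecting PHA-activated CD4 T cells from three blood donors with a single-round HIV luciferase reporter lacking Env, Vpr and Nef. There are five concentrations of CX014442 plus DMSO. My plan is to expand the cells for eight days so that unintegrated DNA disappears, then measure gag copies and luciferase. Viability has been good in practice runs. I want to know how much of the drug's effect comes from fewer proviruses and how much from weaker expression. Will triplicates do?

Triplicates are reasonable, but the harvest day matters much more. Take your integration measurement around day 3.

Dividing primary T cells that express viral genes appear to be outgrown, even with a stripped-down reporter like yours. DMSO cultures therefore lose proviruses per cell, while the quieter proviruses formed under a LEDGIN persist. Within a week this can flatten or reverse the dose-response. Good viability does not exclude it, and a more specific PCR on day 8 DNA cannot undo it.

1. Set up DMSO, your LEDGIN doses and a raltegravir series at matched multiples of each drug's IC50. Raltegravir shows the effect of lowering integration alone, although high doses can also leave quiet, stable proviruses.
2. Remove part of each culture on day 3. Run nested Alu-LTR qPCR, normalized to a single-copy gene, since your gag assay would also count unintegrated forms. Measure luciferase per unit protein in the same harvest.
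3. Keep the rest growing and repeat the Alu-LTR assay on day 7.
4. Let I(d,t) be integrated copies per cell at dose d on day t. Fit the integration curve to I(d,3)/I(0,3) for each donor.
5. Divide DMSO-normalized day 3 luciferase by that ratio. This estimates relative expression per provirus, which answers the other half of your question.
6. Calculate retention, R(d) = I(d,7)/I(d,3). The factor R(d)/R(0) tells you how much the later harvest inflates residual integration. If it rises with dose, late copy numbers and late expression per copy describe only the proviruses that persisted.

If late DNA falls with raltegravir but stays level or rises with your LEDGIN, selection is a likelier explanation than leftover unintegrated DNA.

The evidence comes from few donors, and the outgrowth is inferred. Day 3 may already include some selection, so add days 2 and 4 if you need precision. Should retention prove similar across doses, a late harvest is acceptable.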